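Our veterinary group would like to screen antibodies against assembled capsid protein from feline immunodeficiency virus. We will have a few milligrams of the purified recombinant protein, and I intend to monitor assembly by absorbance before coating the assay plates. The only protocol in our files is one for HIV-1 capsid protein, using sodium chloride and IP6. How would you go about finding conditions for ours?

The usual move is to copy the HIV-1 protocol, but salt and pH may not transfer between viruses, so usable protein can appear dead. This happens with HIV-2 GL-AN capsid protein. With IP6, it assembles promptly in about 1 M glutamate and poorly or not at all in NaCl, although reports differ between labs. For your feline protein, that is a risk to check.

1. Run a small reaction using your existing protocol.
2. From the same batch, prepare three more with 200 µM protein, 1 mM IP6 and 50 mM potassium HEPES at pH 7.0. Give one 1 M sodium glutamate, another 1 M NaCl and the last 3 M NaCl.
3. Include a glutamate sample at pH 6.0, since acidity shifts the HIV-2 protein toward spheres and might affect yours.
4. Monitor 350 nm absorbance for an hour at 37 °C.
5. Check by electron microscopy, so that you don't screen antibodies against aggregates.

If none assembles, examine protein quality and try other conditions. Otherwise, take forward whichever gives ordered particles, and stay with NaCl if it performs equally well.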